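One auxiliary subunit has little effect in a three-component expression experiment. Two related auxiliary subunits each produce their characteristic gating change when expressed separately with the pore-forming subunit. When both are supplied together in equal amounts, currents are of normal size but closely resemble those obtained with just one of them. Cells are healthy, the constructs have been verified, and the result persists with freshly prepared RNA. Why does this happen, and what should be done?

Most likely the two auxiliary subunits compete for the same site on the pore-forming subunit, and one wins. Equal amounts of RNA need not give equal amounts of protein or equal occupancy. Either subunit can saturate the channel alone, so the separate controls hide differences in expression or affinity, and current size stays normal whichever one binds. For example, human β2 masks mouse β3a on BK channels in oocytes, so that pair needs a 4- to 24-fold excess of β3a RNA. Other pairs need their own titration.

There are three explanations to consider, likeliest first:

1. One subunit is more abundant or binds more tightly. Reducing its share should bring out the other's gating.
2. The weaker subunit is poorly translated in the mixture because the RNAs compete for limited machinery. Lowering total RNA, and matching untranslated regions, should help.
3. Both are incorporated, but one dictates gating. This requires a channel with several auxiliary sites, and would be a real property to characterize.

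Start with a ratio series, using one set of RNA stocks prepared in parallel. Hold pore-forming RNA constant and supply the dominant and weaker subunits at 1:1, 1:3, 1:10 and 1:30, mainly by reducing the dominant one so that you don't overload the cells, while keeping the sites saturated. Include the pore-forming subunit alone and with each auxiliary separately, and record about eight cells per group from the same batch on the same day.

Measure the gating property that best separates the two, and fit the mixed currents as a weighted sum of the separate controls. Weights that shift with the ratio support competition, but with several sites can reflect either separate or mixed channels. Kinetics that no sum reproduces suggest mixed complexes. Before testing assembly models, convert the dominant and weaker RNA amounts, D and W, into an effective dominant fraction, sD/(sD + W). Fit one advantage factor, s, and check that it describes every ratio.

Also repeat the 1:1 mixture with all RNAs diluted fourfold. If the missing effect returns, either translation was limiting or the dominant subunit no longer saturates the channels.

If nothing shifts, blot for the weaker subunit alone and in the mixture, then test its association by coimmunoprecipitation. If you simply need channels of known composition, tether the chosen auxiliary to the pore-forming subunit, checking first that the fusion reproduces its usual gating.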